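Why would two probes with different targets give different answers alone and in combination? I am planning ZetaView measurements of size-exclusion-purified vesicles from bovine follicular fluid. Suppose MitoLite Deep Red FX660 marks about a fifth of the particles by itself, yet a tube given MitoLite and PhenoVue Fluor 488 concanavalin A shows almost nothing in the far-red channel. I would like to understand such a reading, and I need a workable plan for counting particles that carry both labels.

That is what happens when these dyes are incubated together with purified follicular fluid vesicles, and with JAr cell vesicles too. MitoLite positives largely vanish from the tracking count and take the double positives with them, so the reading would not show that the targets lie on separate particles.

The reason is unsettled. Concanavalin A (ConA) on the vesicle surface might hinder MitoLite from entering or staying inside. Saturation or background from unwashed dye could also conceal faint particles. Your supposed reading would not distinguish these explanations, but you can recover the signal without choosing between them by letting MitoLite incubate first.

1. Bring the vesicles to about 1 × 10¹⁰ particles/mL in PBS, and dilute the MitoLite stock 1:40 in PBS.
2. Mix 1 µL of that solution into 10 µL of vesicles and leave it in the dark at room temperature. Begin with one hour, although the best interval remains open.
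3. Without washing, add 1 µL of 480 nM ConA. Keep to that strength, since co-incubation with a 640 nM working solution saturates the fluorescence with this material.
4. Continue until two hours have passed since the first addition.
5. Make up to 1 mL with PBS and record scatter and both fluorescence channels.
6. Before the main series, run replicate single stains from the same preparation, matching doses, volumes and exposure times. Include both dyes in PBS as a blank.
7. For each channel, divide fluorescent concentration by scatter concentration and compare the result with the single stain.

Expect distinct populations in both colors, each at about two thirds to essentially all of its single-stain fraction. A deficit larger than the spread among replicates means you should treat double positives as undercounted, and less ConA or more time with MitoLite is the first adjustment to try. Run your series with MitoLite first and ConA second.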